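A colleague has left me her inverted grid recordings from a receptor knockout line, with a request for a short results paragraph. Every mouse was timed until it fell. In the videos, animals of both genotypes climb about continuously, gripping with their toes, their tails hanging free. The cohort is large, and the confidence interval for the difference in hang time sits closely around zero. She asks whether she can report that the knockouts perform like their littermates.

Matching times would worry me if the knockouts were buying them by sitting still with hooked hind paws and wrapped tails, or if a cutoff had flattened the scores. That would call for a thin rod. Here both genotypes keep climbing with ordinary grips and free tails, and every trial ran to a fall, so the times reflect comparable work. I'll use the ordinary reading. I'll give the difference and its confidence interval, mention the similar climbing, and write that this test showed no impairment in hanging performance.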